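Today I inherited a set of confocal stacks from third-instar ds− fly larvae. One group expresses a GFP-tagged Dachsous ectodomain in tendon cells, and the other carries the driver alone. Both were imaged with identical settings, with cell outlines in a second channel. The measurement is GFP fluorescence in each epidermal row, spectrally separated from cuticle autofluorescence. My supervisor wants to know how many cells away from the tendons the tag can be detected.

Do I need more crosses? If I were inferring signalling from denticle polarity, I would, because distant rows can shift even when Ds has no Fat to bind. I would then drive the construct in ft− larvae and subtract their shift from their own baseline.

Here, though, I am measuring the tag itself, and its presence counts whether or not it signals. Driver-only larvae supply the right background. I will compare the two groups row by row, with confidence intervals across larvae, and report the farthest row with fluorescence clearly above background.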